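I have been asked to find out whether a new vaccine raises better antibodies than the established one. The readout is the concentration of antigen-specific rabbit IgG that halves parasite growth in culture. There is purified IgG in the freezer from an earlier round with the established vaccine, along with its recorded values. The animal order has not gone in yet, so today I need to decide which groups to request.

I need fresh rabbits for both vaccines. Identically immunized cohorts can differ two- to threefold in potency per microgram of specific IgG, and retesting frozen material preserves that difference. The evidence is limited, but I could mistake such a shift for an improvement. I will randomize one batch among both vaccines and negative controls, immunize them together, and compare only their EC50s. The archive gives me two checks. Disagreement with its recorded values suggests drift or storage damage. If those agree, disagreement with the fresh comparator suggests a cohort or lot effect.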